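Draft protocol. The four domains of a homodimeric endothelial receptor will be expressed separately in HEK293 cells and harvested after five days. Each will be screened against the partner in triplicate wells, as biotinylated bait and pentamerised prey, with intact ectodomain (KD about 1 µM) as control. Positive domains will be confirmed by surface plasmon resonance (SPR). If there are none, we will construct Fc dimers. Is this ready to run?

Comments. One assay has the final say over every rejected fragment, although its only positive control is unfragmented. Parts of a complex can behave differently from the whole in a given format, and replication merely repeats any such bias. Here the binding domain could be dropped in triplicate, prompting needless Fc cloning.

Swapping orientations is insufficient protection. A domain separated from a homodimer can fail both ways while keeping roughly intact affinity by SPR. Renewed pairing on the chip and wash-free detection are both untested explanations, and recovery isn't assured. Amend the protocol as follows.

1. Send all four domains to SPR, including plate negatives.
2. Capture about 150 response units of tag-only reference on streptavidin. For each domain and the ectodomain, aim for 150 × construct mass / reference mass.
3. Inject freshly gel-filtered monomeric partner at 0.1 to 10 µM and 20 µl/min.
4. Fit reference-subtracted plateaus, and compare each KD with the intact value.
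5. Retest negatives at higher density with a matched reference.
6. Only if all remain negative, check folding and oligomeric state, then make adjacent pairs and Fc dimers.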